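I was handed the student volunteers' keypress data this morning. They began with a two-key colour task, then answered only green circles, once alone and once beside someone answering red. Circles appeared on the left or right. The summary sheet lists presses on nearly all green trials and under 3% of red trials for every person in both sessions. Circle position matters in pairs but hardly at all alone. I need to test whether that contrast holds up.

Could the flat solo result be forced? That happens when subjects carry a two-choice habit forward and answer everything, as animals sometimes do, leaving 50% accuracy for either position. Reports vary between labs, so the response counts are always worth a look.

Here each volunteer pressed for green and almost never for red. They were withholding properly, which left the solo effect free to differ from zero. I have no reason to add training. I will fit the ordinary binomial mixed model and report the compatibility-by-condition interaction with its interval.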